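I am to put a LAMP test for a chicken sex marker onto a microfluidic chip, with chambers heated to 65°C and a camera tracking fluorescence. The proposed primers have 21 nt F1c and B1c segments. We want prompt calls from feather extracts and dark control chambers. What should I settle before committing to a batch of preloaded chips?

Stem length comes first, since accepting 21 nt could lock in a needlessly slow or noisy assay. Shorter stems often help, though that is known from one gene in guanidine mix with plentiful plasmid, so I need my own on-chip comparison.

I'll cut both stems at their 5′ ends to 18, 16, 14 and 12 nt, favoring Tm above 45°C. Each pair, original included, gets replicate positives and four blanks for 90 minutes. After checking dilute feather extracts, I'll preload the fastest pair that keeps every blank dark and detects as often as the original.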